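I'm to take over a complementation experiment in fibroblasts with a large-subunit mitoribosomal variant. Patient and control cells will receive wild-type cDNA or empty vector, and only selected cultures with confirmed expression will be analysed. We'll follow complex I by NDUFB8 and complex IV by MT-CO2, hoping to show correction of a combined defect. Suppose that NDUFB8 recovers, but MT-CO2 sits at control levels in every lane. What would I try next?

Confirmed expression and the recovery of NDUFB8 would tell me that the cDNA is working.

What bothers me is that one normal-looking marker would be my whole case that there was nothing to rescue. Appearances can hold while a more exacting requirement fails. Pig airway cells grown for many passages in ambient oxygen keep their markers yet, for unknown reasons, collapse when asked to differentiate.

MT-CO2 could mislead me in that way. It is a mitoribosomal product, but can stay normal in severely affected patients' cells despite complex IV deficiency, and remain unchanged on rescue. The evidence is slim, but I might overlook both a defect and its correction, and then doubt the gene.

So I'd blot nuclear-encoded COX4 on a fresh membrane and assay respiratory chain activities in all four groups, calculating patient/control ratios within each vector. A complex IV deficit caused by this gene should appear with empty vector and improve only with the cDNA. Until I have those results, I'll record complex IV as undetermined and won't count the flat MT-CO2 band against the variant.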